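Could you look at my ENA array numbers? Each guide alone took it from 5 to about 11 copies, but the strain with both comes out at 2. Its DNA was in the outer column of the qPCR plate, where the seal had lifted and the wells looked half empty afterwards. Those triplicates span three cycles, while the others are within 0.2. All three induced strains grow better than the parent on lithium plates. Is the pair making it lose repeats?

Probably not. That 2 is most likely an artefact of the lifted seal. Evaporation changes reagent concentrations and amplification, and a three-cycle spread is about an eightfold range, so those wells can't distinguish 2 copies from 11. The lithium plates also argue against loss, because a strain that had dropped from 5 ENA copies to 2 should be more sensitive than its parent.

I'd discard that measurement and do the following:

1. Rerun the same DNA in triplicate in inner wells, with the parent, one single-guide strain and a no-template control. Put ENA and your single-copy reference on the same plate, press the seal down firmly along the edges, and spin it briefly. Look for replicates within about 0.2 to 0.3 cycles.
2. Include a fivefold dilution of the dual-guide DNA. Both ENA and the reference should shift by about 2.3 cycles and give the same copy number. If they don't, make a fresh prep.
3. Read the result against the parent. After normalising to the reference, 11 copies should come up about 1.1 cycles earlier, whereas 2 copies would be about 1.3 cycles later, so the two are easy to tell apart.

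If the repeat gives tight replicates and more than 5 copies, carry on. Don't be surprised if the pair does no better than either guide alone, as their effects needn't add up.

Only if a clean run still gives about 2 would I pursue contraction. In that case, streak the culture without inducer and test eight to twelve colonies by both qPCR and lithium spotting, using the same colony for each. A mixed population could have a low average while its high-copy minority grows on lithium. If most clones really have lost repeats, use either single guide, since you already know both work.

Whichever way it goes, measure a few single colonies before freezing your final strain, because the value from an induced culture is only an average.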